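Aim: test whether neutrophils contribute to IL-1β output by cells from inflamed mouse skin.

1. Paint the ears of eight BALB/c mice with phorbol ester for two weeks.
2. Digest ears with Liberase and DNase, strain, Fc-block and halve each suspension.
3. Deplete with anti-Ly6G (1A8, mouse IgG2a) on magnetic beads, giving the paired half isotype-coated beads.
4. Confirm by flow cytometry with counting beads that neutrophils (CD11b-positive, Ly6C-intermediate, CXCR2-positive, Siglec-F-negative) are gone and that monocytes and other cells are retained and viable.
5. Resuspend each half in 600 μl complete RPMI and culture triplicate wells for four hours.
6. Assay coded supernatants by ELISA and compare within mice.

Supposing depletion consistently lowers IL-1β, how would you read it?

A fall in IL-1β is informative only if neutrophil removal is what distinguishes the two halves, so I start with the selectivity of the beads. Ly6G depletion is straightforward in blood or marrow, where cells are separate and their surface markers intact. Digested skin could have clipped epitopes or sticky clumps that drag monocytes out too. Here, DNase and straining limit clumping, and absolute counts check that other cells remain present and viable. Clone 1A8 also avoids the Ly6C recognition associated with Gr-1 antibodies.

Could neutrophils merely appear absent because bound antibody masks Ly6G? The verification gate uses other markers, and the paired half shows whether that population remains recognizable after digestion. The original 1A8 is a rat antibody, but mouse IgG2a versions exist. Their Fc binding is addressed by blocking and isotype beads, and magnetic removal does not depend on the strain's complement or phagocytes.

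I also wonder whether handling could create the difference. Both halves undergo the same digestion and bead exposure, and any stimulation from Ly6G ligation would more likely raise output in the depleted half than lower it. That half contains fewer cells, but equal resuspension volumes are appropriate: restoring the total count would enrich monocytes and distort the comparison. The ELISA may detect some precursor released from dying cells, which limits claims about bioactivity, but the stated aim concerns output. Likewise, neutrophils could release IL-1β themselves or promote its release by other cells, and either counts as contributing.

I would go ahead as planned. Provided the flow checks pass, I would read a consistent decrease as good evidence that neutrophils contribute, directly or indirectly, to IL-1β output by these inflamed-skin cells in short-term culture. I am fairly confident in that reading, and the risk that a depletion artifact explains it seems low.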